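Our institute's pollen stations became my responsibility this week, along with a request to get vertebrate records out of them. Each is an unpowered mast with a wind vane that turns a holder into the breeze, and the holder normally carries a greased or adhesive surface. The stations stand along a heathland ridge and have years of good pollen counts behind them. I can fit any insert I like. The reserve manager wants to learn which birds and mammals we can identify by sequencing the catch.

A species appears in sequence data only when its DNA has been caught, released from the collector and cleanly amplified. Good pollen counts vouch for just the first of those. Paraffin-coated gauze tends to give short species lists, possibly because the coating hampers extraction or PCR, though that explanation is unproven. Adhesive plate seals would fit the holders neatly, but they yield bands of assorted lengths across kits and primer pairs, even after inhibitor removal.

So my insert will be dry sterile cotton gauze, and my kit will be DNeasy Blood & Tissue. Together they may give about twice what paraffin would. With a different kit, I could end up hardly better off.

I will stretch pieces roughly 7.5 cm square over decontaminated steel rings, placed so that falling particles reach them as well as the wind. I want more than a dozen at each site, which means hanging extras from nearby branches. After two days outside, they go into the −20°C freezer.

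To keep handling down, each piece gets extracted intact. It will lyse for an hour without bead beating, followed by two 50 µL elutions, the first standing for five minutes before I spin it.

Every extract needs general vertebrate primers and, separately, mammal primers with a human blocker, since either alone could miss around a third of the taxa. I will start from 40 cycles, adjust until the products are clean and correctly sized, and pool three replicate reactions.

My yardsticks will be wild taxa per insert and accumulation curves, with more inserts added until the curves flatten. Livestock and pets get their own tally because they flatter weak workflows. I will not read high DNA concentration as success, or a missing species as absent.

The evidence is slim and does not separate material from area or mount. Before converting every mast, I will run equal-sized inserts alongside each other and draw lots for extraction methods.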